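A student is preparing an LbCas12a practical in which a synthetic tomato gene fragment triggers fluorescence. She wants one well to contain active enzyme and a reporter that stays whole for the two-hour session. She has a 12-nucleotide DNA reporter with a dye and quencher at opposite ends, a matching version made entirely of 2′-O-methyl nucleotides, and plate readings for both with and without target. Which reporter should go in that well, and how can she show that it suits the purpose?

Start with the source of the light. An intact reporter holds its dye near the quencher, and a cut between them lets the two separate. If all molecules are intact, the well reads F0. If all are cut, it reads Fmax. When a fraction x is cut, the two populations contribute in proportion:

F = (1 − x)F0 + xFmax.

Rearranging gives

x = (F − F0)/(Fmax − F0).

Measure F with target and F0 using the same reporter without target. Estimate Fmax from an equimolar, fully digested DNA reporter carrying the same labels.

Since cuts accumulate, x remains zero only if cleavage is effectively absent. A merely slower reaction still produces a rising curve. This is why the obvious choice falls short: activated LbCas12a cuts fully 2′-O-methyl strands, and fully phosphorothioate ones too. Assuming x is zero for either would mislabel enzyme activity as background.

A single cut is also enough to release the dye, so protection must cover the whole strand. Of these two chemistries and locked nucleic acid (LNA), only LNA at every position can be expected to protect completely. Partial LNA slows or redirects cleavage. The student should therefore order a fully LNA reporter.

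The evidence is narrow and laboratories do not all agree, so she should measure x under demanding conditions:

1. Combine 50 nM LbCas12a, 50 nM guide and 20 nM target at 37 °C, and prepare matching mixtures without target.
2. Read each candidate and plain DNA in separate wells at 200 nM for more than two hours.
3. Accept a candidate only if x stays within noise of zero while the DNA signal climbs strongly.
4. Check strand length directly in a time course with 500 nM reporter. Heat aliquots at 65 °C for 10 minutes and resolve them on 20 percent polyacrylamide with 8 M urea. The full-length band must persist without smaller fragments appearing.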